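It is easy to declare a truncated protein dead because its tagged version does nothing. Yet a fragment of about twenty residues can apparently keep full activity until the tag is added, possibly because tagging upsets its folding or contacts.

Similarly, the A2A adenosine receptor needs much more stimulant when a large purification tag hangs from its inner tail, probably obstructing a signalling partner. Tagged at the other end, it responds normally. Both apparent defects come from what was added.

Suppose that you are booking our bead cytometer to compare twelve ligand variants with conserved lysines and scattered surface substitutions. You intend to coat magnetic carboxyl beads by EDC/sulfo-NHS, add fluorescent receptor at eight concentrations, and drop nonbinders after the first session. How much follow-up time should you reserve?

Your shortlist would also rest on modified molecules, whose modification can block function. The bead corresponds to the tag, and a dropped variant could be as capable as the untagged fragment. Unlike those tags, however, this linkage has no single position that you can move.

On liposomes, conserving lysines does not ensure comparable coupling. Other substitutions can extinguish a real binder's signal, probably by affecting loading and orientation. We suspect the same risk with beads.

Reserve a second session for all twelve, and drop none beforehand. Allow time to add a common Avi-tag away from the binding face, biotinylate with BirA and remove free biotin. Retest at equal loading on streptavidin beads, where falsely silent variants should recover. Until then, record only "conjugate did not bind detectably".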